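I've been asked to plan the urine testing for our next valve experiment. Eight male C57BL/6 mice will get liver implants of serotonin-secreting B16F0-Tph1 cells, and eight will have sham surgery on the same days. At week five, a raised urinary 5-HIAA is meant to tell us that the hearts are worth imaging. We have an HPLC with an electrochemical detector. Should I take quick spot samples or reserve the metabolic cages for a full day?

What catches my eye is that the imaging decision hangs entirely on 5-HIAA. With these cells, in these mice, at five weeks, it can sit near control values even though urinary serotonin is up and the right heart valves have about doubled in volume. The reason hasn't been established. However carefully I collect, that one marker could make us throw away a good experiment.

So I'll reserve the cages, but the bigger change is adding serotonin to the assay. Not every lab sees the same pattern, and our eight mice per group will serve to check which marker works here.

Each mouse gets its own cage for 24 hours, and the urine goes to −20 °C. On assay day I'll thaw it, spin it for 10 minutes at 2,000 × g and 4 °C, and bring it to pH 2–3. I'll run both analytes in triplicate by C18 HPLC against standards from 50 to 5,000 nmol/L, and get creatinine for every sample. Serotonin may be barely detectable, so I need spiked urine to show that I can quantify it. Then I'll compare log(serotonin/creatinine) between tumor mice and shams, with 5-HIAA beside it.

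Simply carrying a tumor might account for part of a rise. I'll ask for a group with unmodified B16F0 tumors of matched burden. If their serotonin climbs too, I'll call the signal nonspecific and have the peak verified by LC-MS/MS. Any claim of selective right heart exposure will need right ventricular and peripheral blood from extra mice that we won't image.

I'm setting the rule now. If 5-HIAA rises clearly and reproducibly, it stays. If serotonin alone separates the groups, it becomes our main readout and we report both. If both are flat, I'll test culture supernatant and right ventricular blood for serotonin before we cancel anything.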